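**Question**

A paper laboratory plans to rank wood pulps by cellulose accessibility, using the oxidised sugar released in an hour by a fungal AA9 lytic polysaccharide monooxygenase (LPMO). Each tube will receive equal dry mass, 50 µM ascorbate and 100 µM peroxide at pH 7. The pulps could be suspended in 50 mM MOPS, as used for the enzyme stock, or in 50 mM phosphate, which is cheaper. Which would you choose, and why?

**Model answer**

Either choice surrounds a little catalyst with an enormous excess of something assumed to be passive. At that ratio, even slight affinities can obstruct the process being used as a probe. In plant microscopy, a very salty wash makes certain antibodies stain poorly, probably by weakening their binding, and the wall seems to lack a sugar that is present.

Here the enzyme is the probe, and an interfering buffer would make cellulose seem less accessible than it is. The error may also be uneven. On compact pulps, idle enzyme is more often reoxidised by peroxide and needs reducing again, so those pulps would probably suffer most, exaggerating the differences.

I would choose MOPS, because phosphate can slow an LPMO's copper reduction roughly tenfold and make it fail sooner under peroxide. Slower reduction affects product only where re-reduction is limiting, so no single correction would serve every pulp. Before economising, I would compare both buffers on an open and a compact pulp. I would measure initial rates, probe reduction with 25 to 800 µM ascorbate, and assess lifetime from full curves, adding fresh enzyme to any that flatten with peroxide remaining.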